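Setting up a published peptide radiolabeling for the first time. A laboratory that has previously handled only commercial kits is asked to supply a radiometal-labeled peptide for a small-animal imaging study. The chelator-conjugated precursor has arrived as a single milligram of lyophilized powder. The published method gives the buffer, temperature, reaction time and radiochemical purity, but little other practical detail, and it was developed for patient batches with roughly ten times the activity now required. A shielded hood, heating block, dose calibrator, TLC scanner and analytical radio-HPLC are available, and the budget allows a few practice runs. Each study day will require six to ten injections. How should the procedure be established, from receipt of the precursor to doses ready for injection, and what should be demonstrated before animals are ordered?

Keep the published pH, temperature, time and precursor concentration, and reduce the volume. Using the full patient quantity of peptide with a tenth of the activity risks saturating receptors in mice.

1. Dissolve the precursor at about 1 mM in metal-free water, allowing for net peptide content. Freeze single-use aliquots in low-binding tubes.
2. Work backward from the dose, typically 5 to 10 MBq and 0.05 to 0.5 nmol per mouse, depending on the target. Allow for decay to the last injection, plus 50% for losses until you have measured them.
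3. Rehearse without activity, using the radiometal's supply acid to confirm the final pH. Use trace-metal-grade reagents.
4. Label in roughly 100 to 300 µL in a low-binding screw-cap tube or silanized vial. With a few micrograms of a peptide bearing hydrophobic residues, plain glass can keep most of the product. If incorporation is poor, check pH, then metal contamination, before adding peptide.
5. Establish TLC and HPLC with a free-radiometal control. You need both, because HPLC misses colloid and TLC misses radiolysis.
6. Dilute into buffered saline, with ascorbate if needed, to 100 µL per dose. If free metal persists, purify on C18 and reduce ethanol below 10%. Sterile-filter, measuring filter, syringe and emptied-vial losses, which purity tests miss. If much sticks, add a little more precursor within your mass limit, or use part of a larger batch.

Order animals after three consecutive batches show at least 95% radiochemical purity, adequate recovered activity and molar activity, injectable pH and stability throughout the injection period. Make one a timed dress rehearsal, and use its leftovers to demonstrate blockable binding to target cells.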